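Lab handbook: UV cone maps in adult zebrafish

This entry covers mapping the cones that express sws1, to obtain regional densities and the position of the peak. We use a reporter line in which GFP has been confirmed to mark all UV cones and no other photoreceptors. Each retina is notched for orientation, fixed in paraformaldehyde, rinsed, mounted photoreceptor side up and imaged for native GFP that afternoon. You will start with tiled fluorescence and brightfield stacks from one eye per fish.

Counts of labelled cones can run low after wholemount in situ hybridization, whose harsh treatments appear to detach photoreceptors. In that situation, densities should come from a fixed, unhybridized retina. Our reporter retinas are only fixed and rinsed, so count the fluorescent cells directly.

1. Look over the brightfield tiles and exclude dissection tears and folds, because they cannot be counted reliably.
2. Place about 200 optical fractionator sites on a regular grid with a random start, so that attractive fields are not favoured.
3. Count the GFP-positive cones in each frame and divide by its area in mm². The reporter marks the whole population, so this is the UV cone density.
4. Confirm that the coefficient of error is below 0.1, and add sites if it is not, to keep sampling noise small.
5. Sample the densest region more finely, since a coarse grid can miss a narrow peak.
6. Apply a Gaussian kernel matched to the grid spacing to damp site-to-site noise, then report the height and position of the peak.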